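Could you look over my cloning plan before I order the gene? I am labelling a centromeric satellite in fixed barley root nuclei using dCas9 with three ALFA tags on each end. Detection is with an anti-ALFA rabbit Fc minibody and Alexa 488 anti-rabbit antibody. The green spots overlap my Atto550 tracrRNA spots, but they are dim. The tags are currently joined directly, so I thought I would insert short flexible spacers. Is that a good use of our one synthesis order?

Spend the order on six tags at each end. With your detection system, brightness increases nearly in proportion to tag number between three and twelve, so you can expect roughly double your present signal. Short spacers alone would make no measurable difference. Don't go on to twelve at each end, because labelling then weakens and background rises.

Order six ALFA tags, dCas9, six more ALFA tags and a histidine tag, in that order. Put five-residue glycine-serine linkers between the copies simply to match the established design, and keep your minibody and secondary antibody.

Stain with the old and new proteins at equal concentrations, including a no-guide control. For 25 to 50 nuclei each, calculate (green foci − green background) / (red foci − red background), sampling background within the nucleus away from the spots. Look at absolute brightness and background as well, because poor binding can dim both colours while leaving the ratio high. This check is worthwhile because the evidence covers just one abundant plant repeat, and your satellite may behave differently.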